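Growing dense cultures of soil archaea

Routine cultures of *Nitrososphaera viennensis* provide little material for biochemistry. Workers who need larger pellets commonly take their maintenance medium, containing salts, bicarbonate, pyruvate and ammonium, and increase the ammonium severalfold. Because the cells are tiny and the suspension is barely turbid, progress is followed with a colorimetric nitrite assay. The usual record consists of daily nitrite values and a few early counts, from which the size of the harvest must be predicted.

Whenever ammonium is increased, increase pyruvate with it, supplying at least 1 mol for every 2 mol of ammonium, feeds included. A medium with 10 mM ammonium thus requires 5 mM pyruvate. Although the cells obtain their carbon from CO2, they rely on pyruvate to destroy the peroxide they generate, and this reaction uses it up.

A deficient culture can stop dividing yet go on making nitrite. Its curve looks healthy, but the predicted harvest may be half again as large as the real one, or more.

Determine the early yield by dividing the gain in cells by the gain in nitrite, expecting about 3–3.5 × 10⁷ cells/mL per mM. Then continue counting until harvest. Should counts flatten as nitrite climbs, restore the ratio and count again to verify recovery. Watch also for bacteria, which pyruvate encourages.

The ratio rests on limited evidence, and the true minimum is unknown, so late counts remain the test of sufficiency. It may be unnecessary where catalase or partner organisms remove peroxide.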